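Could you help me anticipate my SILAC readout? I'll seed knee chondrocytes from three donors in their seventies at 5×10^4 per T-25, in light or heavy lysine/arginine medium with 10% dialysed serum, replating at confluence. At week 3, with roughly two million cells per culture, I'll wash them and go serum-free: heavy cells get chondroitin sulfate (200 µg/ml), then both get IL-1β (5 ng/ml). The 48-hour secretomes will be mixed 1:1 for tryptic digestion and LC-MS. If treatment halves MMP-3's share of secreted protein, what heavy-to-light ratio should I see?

If I follow a chondrocyte into the heavy flask, it starts full of light protein, attaches, and then spends three weeks growing on heavy lysine and arginine. Could enough light material survive to distort the ratio? Elderly chondrocytes can divide slowly, but going from 50,000 to two million cells is a fortyfold expansion, or about 5.3 doublings. Dilution alone leaves roughly 2.5% of the original protein, and turnover lowers that further. Even at 2.5%, the ratio would only move from 0.50 to 0.4875/1.0125, or about 0.48. It would take around 15% unlabelled protein to drag it to 0.4.

Next the cell is washed, loses its serum and meets IL-1β. Over the following hours it induces MMP-3, building it afresh from the amino acids available. Provided the serum-free medium keeps the same labels, that MMP-3 should be almost entirely heavy, with little contribution from recycled light residues.

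Is it still the cell I care about? After sparse growth and replating it will be partly dedifferentiated, which limits extrapolation to cartilage. However, expanded chondrocytes still secrete MMP-3 in response to IL-1β, and both cultures share that history, so the comparison holds.

I would expect an MMP-3 heavy-to-light ratio of about 0.5, or a log2 ratio of about −1. That takes 1:1 to mean equal amounts of secreted protein, which makes the ratio report MMP-3's share directly. Proteins whose share is unchanged should sit near 1.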